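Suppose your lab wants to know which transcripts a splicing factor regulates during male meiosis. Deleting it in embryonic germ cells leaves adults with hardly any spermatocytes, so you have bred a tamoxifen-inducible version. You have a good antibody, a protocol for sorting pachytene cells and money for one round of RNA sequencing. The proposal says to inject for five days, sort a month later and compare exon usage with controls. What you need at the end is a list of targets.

Follow that proposal and your list could be nearly empty, even if the factor controls hundreds of exons. Why? The sorter collects whichever pachytene cells are still there. Protein can vanish from these cells in days, with no division required. If that kills them and also stalls their precursors, then a month later you are mainly sequencing cells in which Cre failed.

So before you spend the sequencing money, cut sections every other day from the last injection through day 8. At each point, count pachytene cells per tubule against injected controls, and stain to find what share lack the factor. Multiply the two, and you have your supply of informative cells.

Schedule the sort for the first day when most are negative and the population is still largely intact. Accept some remaining positive cells, because a few more days may cost you most of the population. Day 2 is a sensible guess, although it has little evidence behind it and your sections must decide. Finally, stain a sample from every mouse before making its library.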